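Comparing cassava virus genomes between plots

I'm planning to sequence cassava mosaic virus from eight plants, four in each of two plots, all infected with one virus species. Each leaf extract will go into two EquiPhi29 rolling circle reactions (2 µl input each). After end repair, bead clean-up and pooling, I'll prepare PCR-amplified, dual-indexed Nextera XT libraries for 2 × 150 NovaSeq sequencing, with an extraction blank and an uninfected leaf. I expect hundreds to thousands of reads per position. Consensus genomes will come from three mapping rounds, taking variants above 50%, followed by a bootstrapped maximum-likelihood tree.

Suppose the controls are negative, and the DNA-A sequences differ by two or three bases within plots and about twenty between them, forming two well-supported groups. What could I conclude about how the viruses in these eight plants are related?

The comparison assumes that processing adds no differences of its own. Random polymerase and sequencing errors would not cancel between samples, since each library acquires different ones, but they must exceed half the reads at a position to enter a consensus. At hundreds to thousands of reads, error rates of roughly a percent or less fall far short. An early amplification error could dominate if very few templates were present, but infected leaves normally contain abundant viral circles, and proofreading rolling circle amplification in two reactions adds protection. Uneven amplification mainly changes depth. It could tip a site where real variants are near 50%, affecting a base or two, but would not give four plants the same twenty or so changes.

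Mapping bias is the other error that might not cancel, because one plot's virus could be closer to the starting reference. However, twenty differences in about 2,800 bases amount to roughly one per 150-base read, which mappers handle readily, and three rounds let each consensus move towards its own sample. Any remaining pull towards a shared reference would tend to hide differences.

The plots might also differ in handling, allowing one sample to contaminate its neighbours. To manufacture a group, that contaminant would have to outnumber the resident virus in several infected extracts. Negative controls make this implausible, and index hopping is far too infrequent.

The grouping can therefore be taken as real. The dominant DNA-A sequences form two closely related lineages, about 99.9% identical within plots and 99.3% between them, so each plant's virus is most closely related to those sampled from the same plot. This fits a separate recent source for each plot, through shared cuttings or local whitefly spread, although the tree cannot distinguish those routes or show which plant infected which. The conclusion covers these eight plants, and DNA-B could have a different history.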